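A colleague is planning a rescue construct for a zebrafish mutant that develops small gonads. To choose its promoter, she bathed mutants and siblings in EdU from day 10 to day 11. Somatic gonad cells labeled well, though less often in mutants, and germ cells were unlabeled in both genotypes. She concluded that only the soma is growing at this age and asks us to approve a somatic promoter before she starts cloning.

The promoter choice should wait, because a germline defect has not been excluded. Larval germ cells can multiply without labeling in an EdU bath, however bright their neighbors are. Her experiment could therefore miss even a large difference between genotypes.

I recommend staining stage-matched, fixed day 10 larvae with rabbit anti-Vasa and mouse anti-phospho-histone H3 (pHH3), an endogenous mark requiring no uptake. She should develop pHH3 with an HRP secondary and fluorescent tyramide, setting conditions against a no-primary control. In whole-gonad stacks, every germ cell with signal throughout its nucleus should count, since metaphase and anaphase figures alone miss prophase. Scored this way, roughly half of wild-type germ cells may be positive, which is ample for comparison.

Her relative index is 100 × positive germ cells / all germ cells per gonad. Experience with EdU varies among labs, so she should also count germ cells on days 8, 10, 12 and 14, and check death by TUNEL. A germline deficit would justify testing both promoters, since its origin could lie in either tissue.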